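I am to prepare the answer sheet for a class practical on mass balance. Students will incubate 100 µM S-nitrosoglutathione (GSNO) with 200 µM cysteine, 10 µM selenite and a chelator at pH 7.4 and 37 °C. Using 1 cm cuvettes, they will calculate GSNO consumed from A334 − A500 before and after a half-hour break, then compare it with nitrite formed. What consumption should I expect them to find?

Their calculation relies on a reference wavelength to cancel everything except the target. That works only if other substances affect both wavelengths equally. Otherwise, whatever is left over goes into the answer.

I am reminded of calcium imaging in running mice, where brightness changes, possibly due to light absorption by blood, can imitate neural activity. A violet reference channel may fail to correct it, since blood and tissue treat the two colours differently.

My equivalent of blood would be anything coloured that selenite and cysteine produce. This mixture is known to form broadly absorbing products, perhaps colloidal selenium, which the 500 nm subtraction does not cancel. GSNO starts at only about 0.09, so a residual of 0.04 would give roughly 55% consumption. Students might even appear to recover more nitrite than they had lost GSNO.

So I expect true consumption to be essentially complete in five or six minutes, with absorbance rebounding to a misleading plateau by about thirteen. The break will have to move. I will have them collect spectra twice a minute for the half hour, locate the lowest corrected reading, and calculate (A_start − A_min)/A_start. For full marks, they must call that a lower bound, state when the minimum occurred, and show from the spectra whether the 334 nm band had gone.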